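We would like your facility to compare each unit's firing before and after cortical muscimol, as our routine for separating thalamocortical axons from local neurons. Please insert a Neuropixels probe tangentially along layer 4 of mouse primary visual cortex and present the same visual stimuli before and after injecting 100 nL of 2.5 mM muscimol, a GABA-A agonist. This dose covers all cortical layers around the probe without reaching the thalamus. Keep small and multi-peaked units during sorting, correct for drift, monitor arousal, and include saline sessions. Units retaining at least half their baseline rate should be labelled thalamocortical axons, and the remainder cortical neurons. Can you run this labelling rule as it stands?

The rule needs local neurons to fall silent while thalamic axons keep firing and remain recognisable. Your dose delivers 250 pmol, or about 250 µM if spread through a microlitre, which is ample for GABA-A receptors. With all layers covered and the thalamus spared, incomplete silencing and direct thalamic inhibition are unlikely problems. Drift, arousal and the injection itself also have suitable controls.

What remains untested is whether the axons' firing is independent of the cortex we are switching off. Relay cells keep their retinal input, but they lose feedback from layer 6, and their terminals sit in that high concentration of drug. Either could alter the rate we record, and none of the controls would reveal it.

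Those routes make suppression possible without showing that it occurs or how deep it goes. Only experimental evidence, so far limited, fills that gap: thalamic axons can keep as little as a fifth or so of their rate on average, against a few percent for cortical cells. Findings differ between groups, and neither explanation has been demonstrated. Still, a drop of that size would put both populations below your cutoff and fill the cortical class with axons.

We should not run the rule as written. We would instead compare each unit with its neighbours in the same session, treating continued firing amid near silence, together with a slow second waveform peak across many channels, as evidence of a putative thalamic axon. A cortical label would require both near silence and a somatic waveform, with the rest unassigned. Before this becomes routine, we would inactivate the geniculate after muscimol in a few animals, confirming which units are thalamic and learning what fraction of their rate they retain here.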